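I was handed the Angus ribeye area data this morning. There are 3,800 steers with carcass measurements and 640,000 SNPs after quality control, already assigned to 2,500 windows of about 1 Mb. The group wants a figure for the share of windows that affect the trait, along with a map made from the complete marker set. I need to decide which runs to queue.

With roughly 170 markers per steer, I shouldn't let the dense window mixture learn that share, P. Under a common effect variance it could switch on almost everything, probably by fitting noise, and the chains could still agree. Separate window variances won't rescue it. A tiny variance mimics exclusion, so I'd get back roughly my starting value.

I'll first keep 50,000 evenly spaced SNPs, since dropping markers doesn't move causal loci. This pilot gets one variance, with prior mean Va/(H × P₀ × 2,500 × k), where Va is additive variance, H is mean heterozygosity and P₀ is the start. Within an included window of m SNPs, each enters with probability min(1, k/m), with k = 10. I'll start at 0.04 and 0.4, drawing P from Beta(1 + w, 2,501 − w) when w windows are included.

Recovery is unproven for real traits, so I'll also simulate known proportions on these genotypes. If that works and the chains agree well below one, I'll fix P at the pilot mean for the complete map, using k = 2 and a recalculated variance prior.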